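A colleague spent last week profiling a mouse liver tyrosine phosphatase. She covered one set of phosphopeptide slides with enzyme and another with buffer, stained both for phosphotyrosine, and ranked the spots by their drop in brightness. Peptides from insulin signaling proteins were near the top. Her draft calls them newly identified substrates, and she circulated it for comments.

The claim is premature, because enzyme sitting on a peptide can hide its phosphate from the antibody. Even catalytically dead protein can produce a longer hit list than active enzyme. She should run an inactive mutant at matched concentration and investigate shared hits, which may be trapped substrates. She should also stain for retained enzyme and check whether urea stripping before phosphotyrosine staining restores the signal, which would indicate masking. Above all, she needs HPLC evidence that soluble hits yield product over time. Meanwhile, the draft should say "candidates."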